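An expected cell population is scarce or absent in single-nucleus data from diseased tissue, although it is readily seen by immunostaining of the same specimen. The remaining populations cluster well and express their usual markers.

Most likely the population is being lost selectively, during either nuclei isolation or quality filtering. Check the data first, since that costs no tissue: recluster with minimal filtering and no integration, include low-count barcodes from the raw matrix, and score a panel of markers.

1. If there is no trace, suspect isolation. Fragile nuclei rupture, while those in fibrotic tissue stay trapped, and unusually large ones can be lost to filters or sorting gates. Examine the strainer residue and discarded fractions with DAPI and a nuclear marker. Mince more thoroughly for trapped nuclei, or shorten lysis for damaged ones.
2. If the population reappears, your analysis removed or merged it. Relax the responsible count, mitochondrial or doublet filter, or reduce integration strength. Low-RNA cells such as neutrophils are especially vulnerable. In necrotic tumors, dying malignant cells may sit in a high-mitochondrial cluster, so try a ceiling near 50%, subcluster that group and check for death in the tissue with cleaved caspase-3 staining.
3. If a cluster carries the panel but lacks your staining marker, the cells are present but mislabeled. Abundant protein need not mean abundant nuclear RNA, so annotate using several genes.
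4. If the disease is patchy, your piece may have missed the cells. Stain a section directly adjacent to the material you extract.

Should recovery remain poor, use probe-based profiling of fixed tissue or imaging-based spatial transcriptomics. Either way, take abundance from the stained sections, because nuclei counts rarely preserve true proportions.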